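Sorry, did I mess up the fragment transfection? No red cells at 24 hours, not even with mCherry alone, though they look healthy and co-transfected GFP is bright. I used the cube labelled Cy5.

Your transfection is probably fine, given the bright GFP and healthy cells. The Cy5 cube is for far-red dyes and barely detects mCherry, which excites at about 587 nm and emits at about 610 nm. It's an easy mix-up.

1. Look at the same mCherry-only dish with a cube labelled mCherry or Texas Red. TRITC or Cy3 will also work, as will a 561 nm confocal laser.
2. Then check the fragment dish, focusing on GFP-positive cells. Fusions are often dimmer, so try a longer exposure and look again at 48 hours.
3. If mCherry alone is still dark, test the microscope with a known red sample. If that shows up, check your plasmids' identity and concentration before repeating.

Keep the cells, as you can most likely still use them.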